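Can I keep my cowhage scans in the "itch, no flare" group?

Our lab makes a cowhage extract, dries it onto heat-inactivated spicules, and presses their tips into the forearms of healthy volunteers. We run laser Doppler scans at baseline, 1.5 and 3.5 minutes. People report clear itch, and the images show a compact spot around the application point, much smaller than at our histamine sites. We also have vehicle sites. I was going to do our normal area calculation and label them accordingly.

Best answer: A hasty verdict would throw out usable scans because of the word "extract". Cowhage extract does cause a large flare when it is injected, probably because it then reaches deeper mechano-insensitive C-fibres. Yours goes in on spicule tips, which deliver it superficially, so that concern does not apply. Go ahead with your normal analysis.

For both scans after application, count the pixels that rose beyond baseline noise and multiply by the area per pixel. Report whichever area is greater. About 1 cm² is a sensible initial dividing line, but compare it with your vehicle and histamine sites, since a local spot can come out slightly above it without being a widespread flare.

As always, look again at any individual trial where the response spreads or itch peaks below 1 on a 0–10 scale. The evidence behind the cutoff is limited and extracts vary in potency, so check each new batch in a pilot. Compact spots accompanied by definite itch can stay in the group you intended.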